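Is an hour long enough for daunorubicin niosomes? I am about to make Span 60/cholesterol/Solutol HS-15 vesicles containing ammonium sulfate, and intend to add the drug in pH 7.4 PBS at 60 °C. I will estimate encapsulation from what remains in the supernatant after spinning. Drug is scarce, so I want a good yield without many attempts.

An hour is a sensible start, but temperature and buffer deserve your attention first.

With the related drug doxorubicin, these niosomes do best unheated in pH 9 Tris. At room temperature, that buffer gives around twice the entrapment reading of PBS. Going to 60 °C then throws away about half, probably because warm membranes leak and the gradient fades.

For daunorubicin, that is a reason to check. The pattern is not universal, as mild warming can briefly help dye loading driven by citric acid.

Use small aliquots in PBS and in 0.1 M Tris, pH 9.0, holding each for an hour at either room temperature or 60 °C. Include vesicles lacking a gradient and tubes lacking vesicles. Assay total and supernatant drug before and after, using daunorubicin standards, and calculate 100 × (1 − supernatant/total).

Those controls are worth the drug. Around a third of doxorubicin looks encapsulated in Tris with no gradient at all, possibly through sticking or precipitation.

Make unheated Tris your leading candidate, and commit your stock to whichever condition most clearly beats its controls while preserving total drug.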